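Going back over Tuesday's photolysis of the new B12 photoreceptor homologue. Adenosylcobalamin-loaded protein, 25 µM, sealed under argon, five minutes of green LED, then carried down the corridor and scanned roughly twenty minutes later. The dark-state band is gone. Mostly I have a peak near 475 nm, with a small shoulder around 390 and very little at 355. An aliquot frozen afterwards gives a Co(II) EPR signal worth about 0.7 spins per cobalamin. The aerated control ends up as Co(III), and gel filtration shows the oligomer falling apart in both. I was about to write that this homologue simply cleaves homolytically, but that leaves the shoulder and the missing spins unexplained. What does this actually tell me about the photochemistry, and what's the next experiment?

It tells you that the Co-C bond breaks and the oligomer dissociates with or without oxygen, but it doesn't establish homolysis. My best bet is that the 390 nm shoulder is Co(I), which is EPR silent, and that you caught the end of its decay to Co(II). Twenty minutes can be enough for that, even under argon. Co(I) could come from heterolysis, beta-hydride elimination or rapid reaction within a radical pair.

Don't assign all the missing spins to it, though. Co(I) absorbs strongly, so 30% would give a distinct peak, and spin counts are easily off by 10 to 20%. The weak 355 nm band argues against much Co(III), although bis-histidine ligation can alter that spectrum.

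I'd work in this order:

1. Photolyse inside the spectrometer, using the same concentration in a glovebox-filled cuvette without reductant. Give a few seconds of bright green light, then scan every second or so initially and follow for 30 minutes. If 390 nm falls as 475 nm rises in the dark, Co(I) precedes Co(II). If Co(II) appears first and 390 nm grows with further light, suspect secondary photoreduction. If you're in Tris, also run a sample exchanged into phosphate at matched pH and ionic strength. Tris speeds the decay of Co(I) to Co(II) in CarH and may do so in your homologue.
2. Freeze EPR samples immediately and at 5, 20 and 60 minutes, and count against a cob(II)alamin standard at nonsaturating power. Spins should rise as Co(I) decays.
3. Identify the nucleoside by LC-MS, with photolysed free adenosylcobalamin alongside. The CarH product, 4',5'-anhydroadenosine, indicates net elimination, whereas 5',8-cycloadenosine or 5'-deoxyadenosine indicates a radical. The first two are isomers, so you need retention times as well as masses.
4. If the shoulder persists, admit air. Co(I) will vanish promptly, while a surviving band suggests another species or a contaminant.

If Co(II) is already there in the first scan, move to transient absorption, since neither that result nor the product settles the primary step. For now, write that anaerobic photolysis yields predominantly Co(II) after twenty minutes in your stated buffer, with a possible minor Co(I) component.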